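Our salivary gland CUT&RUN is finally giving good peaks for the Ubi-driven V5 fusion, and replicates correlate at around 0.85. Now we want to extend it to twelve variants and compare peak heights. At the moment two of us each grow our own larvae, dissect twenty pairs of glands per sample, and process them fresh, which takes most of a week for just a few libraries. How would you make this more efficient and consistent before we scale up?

I'd separate collection from processing by banking frozen glands, then running the variants together in balanced batches.

1. Pilot the shortcuts on your working line. Compare fresh with frozen material at five, ten and twenty pairs, in duplicate. Freeze slowly in wash buffer with 10% DMSO and store at minus 80°C. Take the smallest input that preserves library complexity, weaker peaks and the fraction of reads in peaks.

2. Make the lines comparable. Use the same landing site and copy number, and check each by V5 western, since abundance alone can change peak height.

3. Grow one shared supply of larvae. Use four-hour egg collections, about 40 larvae per vial, one food batch and one 25°C incubator, because rearing conditions can shift expression and ploidy. If your good peaks came from larvae grown at 18°C, stay there or check 25°C in the pilot with a gland western, since some Ubi transgenes give more protein at 18°C. Pick one sex at the same wandering stage, using gut clearance of blue food as a guide.

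4. Divide the work by task. Both of you can dissect, sharing every genotype, but have one person run the reactions and the other make the libraries.

5. Process 16 to 24 samples in strip tubes with a magnet and multichannel pipette. Keep antibody and enzyme lots, digestion time and temperature, and PCR cycles fixed. Allow two days, plus one for libraries.

6. Make each batch one complete replicate, containing all twelve variants, your reference fusion and an untagged control. Run three batches from independent collections, shuffling tube order.

7. Add equal spike-in DNA with the stop buffer, since normalizing to read depth can hide a global loss of binding. Keep gland numbers equal too, as the spike-in won't correct for input. Aim for 5 to 10 million read pairs, and compare counts over a common peak set in DESeq2, with spike-in size factors and batch in the model.

If freezing hurts the signal, try light fixation first (0.1% formaldehyde for two minutes). Failing that, five fresh pairs per sample, if sufficient, would let you dissect a whole batch in one morning.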